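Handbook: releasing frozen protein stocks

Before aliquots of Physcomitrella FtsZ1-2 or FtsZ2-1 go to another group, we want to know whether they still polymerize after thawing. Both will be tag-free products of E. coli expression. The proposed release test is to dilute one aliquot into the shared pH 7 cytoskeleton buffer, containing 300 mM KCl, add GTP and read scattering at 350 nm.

1. Skip the shared buffer. Both recombinant proteins aggregate at neutral or lower pH and in higher salt, so even good stocks would precipitate.
2. Prepare stocks in glycine-KOH pH 9.5–10.5 with 50–150 mM KCl, 1 mM MgCl₂ and 5% glycerol. Glycerol stabilizes them, whereas sodium inhibits them.
3. Test 7.5 µM protein in 37.5 mM glycine pH 10, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol with 2–5 mM GTP at 25 °C. Keep recording, because assembly starts slowly.
4. Since aggregates also scatter, release the batch once electron microscopy shows filaments only with GTP.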